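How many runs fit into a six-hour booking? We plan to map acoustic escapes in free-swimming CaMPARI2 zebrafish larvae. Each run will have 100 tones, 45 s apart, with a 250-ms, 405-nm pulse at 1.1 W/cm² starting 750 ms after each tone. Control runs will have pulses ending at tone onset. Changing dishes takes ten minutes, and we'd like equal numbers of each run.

**Best answer**

Counting runs only helps if each captures the response, and a narrow window can miss a reporter that develops late. With CaMPARI2, light at 250 ms can yield faint, uneven maps, probably because calcium buildup and the indicator's transition take time. You could then waste bookings on extra replicates.

Your pulse, however, begins at 750 ms, within the 500-750 ms range that suits this behavior, and your 25 s of total light is appropriate. Simple arithmetic will do. A run takes 75 minutes, or 85 with the changeover, so four fit with 20 minutes spare.

Reports on timing vary among labs, so make the routine check that auditory and reticulospinal regions rank near the top. Book two experimental and two control runs, with the timing you already have.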